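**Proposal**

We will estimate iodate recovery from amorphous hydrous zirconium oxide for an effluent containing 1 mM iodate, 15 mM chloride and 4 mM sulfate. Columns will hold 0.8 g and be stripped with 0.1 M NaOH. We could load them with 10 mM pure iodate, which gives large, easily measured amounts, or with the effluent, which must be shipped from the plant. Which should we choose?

**Review**

The first option gains convenience by changing the conditions under which binding takes place. That can alter the kind of binding as well as its extent, since high concentration may favour attachments that competing solutes would otherwise block. Here the pure stock supplies the excess and omits the competitor, sulfate. It would probably understate recovery and have us developing a harsher regeneration that the plant doesn't need.

On this oxide, 12–20% of the iodate loaded from such a stock resists NaOH. With a feed like ours, capacity falls to roughly 0.1–0.4 mmol/g, but nearly all of it usually comes off. Sulfate probably helps by competing for the irreversible sites. Because the residue is neither a set proportion nor a set amount per gram, no simple correction would rescue the first option.

Ship the effluent. If supplies run short, match its iodate, competitors and pH, remembering that chloride cannot replace sulfate. Load fresh columns until the outlet settles at the feed concentration, subtracting any overshoot when calculating uptake. Rinse briefly, strip until release is negligible, and divide the amount released by the amount bound. Rinse again, pass 0.1 M HCl until outlet and inlet pH agree, and repeat for several cycles, reporting the first separately because its recovery may be lower.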